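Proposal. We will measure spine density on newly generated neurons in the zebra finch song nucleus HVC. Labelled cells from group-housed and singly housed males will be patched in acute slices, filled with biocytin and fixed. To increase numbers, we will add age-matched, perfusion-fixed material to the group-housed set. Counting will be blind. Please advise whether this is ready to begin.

Review. Some of these cells will spend their last hours being cut out and probed, while others will not. Cells can change quickly under such treatment, so the measurement may partly describe the procedure. In culture, merely releasing cells from their dish with trypsin sends an activity sensor for the protein TC10 from near maximum to baseline.

If slicing and filling lower your counts, the perfused material will lift only the group-housed mean, creating an apparent benefit of company. I can only suspect this in finches. However, immature adult-born mouse granule cells can show about 45% lower density after filling, even with excellent labelling, possibly because young spines retract. The gains known from sliced CA1 are therefore no safe guide.

Please revise before starting. Compare housing conditions within each preparation and never pool the densities. Add perfused, singly housed birds, then check whether the housing ratio agrees between preparations. It should if any loss is proportional, as it appears to be in mice.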